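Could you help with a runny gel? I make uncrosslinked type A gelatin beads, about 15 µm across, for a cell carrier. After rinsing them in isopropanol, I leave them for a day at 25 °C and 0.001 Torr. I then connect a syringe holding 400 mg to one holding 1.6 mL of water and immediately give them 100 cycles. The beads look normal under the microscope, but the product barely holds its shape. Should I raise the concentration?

The detail that stands out is the day at 0.001 Torr. Such a strong vacuum can make beads wet several times more slowly without any heating. Your mixing is probably well underway before their surfaces are hydrated enough to adhere, so leave the concentration alone for now.

Pipette 20 µL of water onto the powder and time its disappearance. About one second is the target. Next, prepare three syringes your usual way and three in which the beads sit in the water for 60 minutes first. Use the same lot, cycle count and air content, and measure storage modulus directly after mixing. Recovery after soaking shows that hydration was holding you back. Make that soak your default for anything dried under vacuum.

For immediate use, dry future batches as a thin layer in ventilated air for 24 hours, at atmospheric pressure, 25 °C and about 25% relative humidity. Cap them once their weight settles, and skip the pump entirely. Gentler vacuum is untested, so repeat both checks before relying on it.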